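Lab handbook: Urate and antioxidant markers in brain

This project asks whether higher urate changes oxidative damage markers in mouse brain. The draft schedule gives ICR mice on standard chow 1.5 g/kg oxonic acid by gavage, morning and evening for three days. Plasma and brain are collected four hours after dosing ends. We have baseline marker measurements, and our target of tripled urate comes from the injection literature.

1. Drop the assumption of tripling. This oral schedule can leave four-hour plasma urate about equal to saline values, probably through incomplete uricase inhibition. Unchanged markers would then say nothing about urate.
2. Select a candidate regimen. Including 1.5 g/kg inosine in every dose reaches only about 120 µM. Alternatively, a week of oral potassium oxonate alone at 250 mg/kg daily can elevate urate in Kunming mice, but check for accompanying kidney injury.
3. Run a pilot, because the evidence is thin and varies by laboratory. Include saline and inhibitor groups, plus inosine and combination groups if you use the precursor. Sample near one, two, four and eight hours to separate a missed peak from no response.
4. Dilute plasma immediately in ice-cold 5% perchloric acid and assay within a day, to limit changes after collection.
5. Measure brain urate before interpreting markers, since plasma can rise while tissue does not.
6. If using inosine, compare the combination with inhibitor alone to account for the inhibitor's effects. Consult the inosine group because the precursor may act independently.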